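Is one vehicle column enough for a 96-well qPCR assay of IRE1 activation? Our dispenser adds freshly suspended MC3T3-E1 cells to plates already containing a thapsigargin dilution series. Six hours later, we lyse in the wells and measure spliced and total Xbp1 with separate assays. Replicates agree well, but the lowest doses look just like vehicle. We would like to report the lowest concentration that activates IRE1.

Extra vehicle wells would only measure a raised background more precisely. Freshly plated MC3T3-E1 cells splice Xbp1 as they attach and spread, most strongly at about 6 hours, and settle by 24 hours. The RNA itself changes, so qPCR is affected just as a gel would be. Your low doses may be active but obscured. Subtracting vehicle requires additive responses, which you cannot count on as splicing saturates.

Reverse the order of additions. Dispense cells into drug-free plates, wait at least 24 hours, and then add the dilution series. A trypsin-free suspension needs the same wait. Choose a density that stays subconfluent despite daily doubling, and keep plate type and recovery time constant and recorded.

Lyse all wells together, including a positive control given 2 mM DTT for 6 hours. Report the vehicle's spliced-to-total ratio along with fold changes. Before naming a lowest active dose, confirm that vehicle matches subconfluent cells left undisturbed for about 48 hours, and extend the recovery if it reads higher.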